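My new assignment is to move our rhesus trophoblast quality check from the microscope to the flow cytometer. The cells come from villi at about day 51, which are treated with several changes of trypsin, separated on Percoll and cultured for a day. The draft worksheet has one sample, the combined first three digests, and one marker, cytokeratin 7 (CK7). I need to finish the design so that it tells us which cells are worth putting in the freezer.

Each tube that reaches the cytometer holds whatever left the villi during one interval and then survived the gradient and plating. Those intervals are not equivalent. The opening digests tend to shed debris and cells with both CK7 and vimentin, while the bulk of the useful trophoblasts can emerge later. No gate will recover cells that we threw out with the tissue, so I have to extend the collection first.

1. I will digest at 37 °C, starting with two still, 10-minute rounds in 0.1% and 0.2% trypsin, respectively. Six agitated, 30-minute rounds in 0.2% will follow.
2. I will bring each supernatant to 10% serum and keep all eight apart for this first run.
3. Each will be pelleted, filtered through gauze and nylon, and spun for 20 minutes on 30%/65% Percoll. I will wash and count the interface cells, freeze a test aliquot in 10% DMSO and plate the rest on collagen.
4. At 24 hours I will note attachment, lift the cells and apply a fixable viability dye. Then I will fix, permeabilize and stain for CK7, vimentin and DNA.
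5. With gates set from controls, I will report 100 × CK7-positive, vimentin-negative events / all live, nucleated single cells. A CK7 histogram would hide the double-positive population and could make a poor fraction look excellent.
6. I will choose rounds that reach 90% and also yield, attach and thaw well.

I expect to choose rounds 4–8. Fear of stroma is no reason to stop sooner, since I can watch the vimentin-only quadrant and end collection when it really grows or the yield falls. Still, the boundary has little evidence behind it, and lifting and gating may lose fused cells. I will keep a stained coverslip from each fraction to check the cytometer's answer.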